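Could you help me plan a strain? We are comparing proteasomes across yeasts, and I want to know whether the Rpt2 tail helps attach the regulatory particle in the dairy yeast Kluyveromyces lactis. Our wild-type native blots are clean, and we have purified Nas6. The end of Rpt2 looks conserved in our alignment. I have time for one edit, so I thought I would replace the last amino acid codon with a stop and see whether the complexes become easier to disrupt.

Spend your one edit on removing all three residues of the HbYX motif. In Saccharomyces cerevisiae, a single-residue deletion is enough to make Rpt3 or Rpt5 mutants vulnerable to Nas6, but it misses the contribution of Rpt2. That tail shows its comparatively modest effect only after the full motif is removed. A negative result from your proposed strain would leave the question open.

The full deletion is viable and leaves workable amounts of 26S in S. cerevisiae. None of this is established for your species, so check growth and untreated 26S first.

Next, titrate Nas6 into wild-type extract containing 1 mM ATP and 5 mM magnesium chloride. Try 0, 0.1, 1 and 10 µM to find which doses leave it intact, and apply those to the mutant. Blot native gels for both particles, looking for fewer doubly capped complexes and more free regulatory particle than without Nas6. Check whether ATPγS preincubation prevents the change.

A response confined to the mutant would support a stabilizing role. An unchanged mutant would not establish that docking is normal.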